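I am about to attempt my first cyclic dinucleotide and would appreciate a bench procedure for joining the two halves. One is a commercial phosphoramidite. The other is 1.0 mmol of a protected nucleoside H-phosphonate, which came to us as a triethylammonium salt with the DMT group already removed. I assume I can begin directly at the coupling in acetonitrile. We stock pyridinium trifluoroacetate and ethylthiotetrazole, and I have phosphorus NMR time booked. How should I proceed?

Put the H-phosphonate through the dichloroacetic acid and pyridine treatment, although there is no DMT to remove. The isolated salt may hardly dissolve in acetonitrile, in which case neither of your activators can be expected to rescue it. Treated material can dissolve better and couple with no activator added.

1. Confirm that your protecting groups withstand brief exposure to the acid.
2. Dissolve the salt in 12 mL of dichloromethane. Add 180 µL of water (10 equivalents) and 12 mL of 6% dichloroacetic acid in dichloromethane (about 9 equivalents). Stir for 10 minutes.
3. Add 1.45 mL of pyridine (about 18 equivalents).
4. Remove the solvent and co-evaporate three times with anhydrous acetonitrile. Do not wash or chromatograph what remains. You could lose the pyridinium dichloroacetate that probably drives the coupling, or regenerate the starting salt.
5. Take up the residue in 2.5 mL of anhydrous acetonitrile and inspect the flask. Hold back the amidite until the residue has dissolved.
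6. Add 1.3 mmol of phosphoramidite in dry acetonitrile, bringing the volume to about 10 mL. Stir at room temperature for 10 minutes.
7. Record a phosphorus spectrum. You want the phosphite triester near 140 ppm and the retained H-phosphonate near 0–6 ppm. If the reaction has stalled with solid present, work on solubility before trying activators.
8. Oxidize with 3 mmol of tert-butyl hydroperoxide for 30 minutes, then carry out the usual quench, detritylation and cyclization.

The better solubility is attributed to formation of the H-phosphonic acid, but the species present after adding pyridine is uncertain. The evidence is also narrow, so I cannot say how much yield skipping the treatment would cost. Should your salt dissolve freely at 0.1 M in dry acetonitrile, an ordinary activator may suffice, which you can check by running both versions on a small scale. Pyridine and dichloromethane are unproven as co-solvents.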